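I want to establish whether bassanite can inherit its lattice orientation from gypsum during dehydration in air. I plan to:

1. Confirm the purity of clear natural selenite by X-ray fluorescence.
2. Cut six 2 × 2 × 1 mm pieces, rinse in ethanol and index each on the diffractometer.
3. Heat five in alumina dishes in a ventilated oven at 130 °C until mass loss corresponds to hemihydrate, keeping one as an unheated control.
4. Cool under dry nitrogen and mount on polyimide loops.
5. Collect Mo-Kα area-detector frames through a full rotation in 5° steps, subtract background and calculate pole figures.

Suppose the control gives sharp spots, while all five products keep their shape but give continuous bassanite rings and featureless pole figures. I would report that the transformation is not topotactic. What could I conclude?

Whole-crystal diffraction tests topotaxy best when the product stays mechanically coherent, so that its final orientation records the orientation in which it formed. I doubt that a millimetre of gypsum heated at 130 °C guarantees this. It loses three quarters of its water and roughly 30% of its solid volume, and it cleaves very easily. Escaping steam and shrinkage can split the layers and displace small crystallites while the outer shape survives. Water held inside may also allow dissolution and fresh nucleation, so the interior, which dominates the signal, could transform differently from a freely drying surface.

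Could the measurement itself manufacture rings? Five-degree steps are coarse, but they would blur or miss spots rather than spread them into uniform circles. Molybdenum radiation penetrates this thickness adequately, and the sharp control argues against cutting damage. A few symmetry-related orientation variants would still give pole maxima. Mass loss alone could conceal a mixture of phases, but the rings identify bassanite directly.

I would therefore believe that the bulk product is close to randomly oriented. Modest cracking should leave arcs, so complete rings do count against extensive surviving inheritance under these conditions. However, they cannot distinguish random nucleation from oriented nucleation followed by disruption or recrystallization, and a thin oriented region could be overlooked. All five pieces share that ambiguity because each is examined only after conversion has finished, whereas your question is whether inheritance can happen at all.

I would report that no preferred orientation was detected after complete dehydration of these pieces at 130 °C. I am fairly sure that calling the transformation non-topotactic risks a false negative. My one addition would be to dehydrate a thin, indexed cleavage flake slowly in air on the diffractometer, collecting frames while gypsum and the first bassanite coexist. A reproducible relationship between their lattices would support inheritance, while random orientations from the earliest detectable stage would make your negative reading considerably stronger.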